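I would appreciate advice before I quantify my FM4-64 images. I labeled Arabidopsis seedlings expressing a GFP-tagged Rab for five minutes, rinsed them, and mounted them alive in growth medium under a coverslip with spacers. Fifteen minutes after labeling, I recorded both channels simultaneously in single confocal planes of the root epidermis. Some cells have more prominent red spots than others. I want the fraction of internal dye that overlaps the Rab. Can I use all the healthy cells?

Use all the healthy, well-focused cells and run the ordinary overlap analysis. Extra selection by dye pattern is needed in immobilized Tetrahymena, where apparent multivesicular phagosomes can build up on the slide, especially in polyethylene oxide, and collect FM4-64. Your samples are walled root cells that do not form phagosomes. Their multivesicular bodies are normal endosomes, so dropping cells with prominent spots could discard the very signal you want.

Outline the interior of each cell, leaving out the plasma membrane because your question concerns internal dye. Apply the usual quality checks for damage, movement, and saturation, and confirm with single-label roots that bleed-through is negligible.

Subtract background and threshold the two channels independently, using a consistent procedure. Add up the FM4-64 intensity where the masks coincide, then divide by the total within the FM4-64 mask.

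Compare cells from the same root zone, and summarize by seedling because neighboring cells are not independent replicates. State the fifteen-minute interval with your result, since overlap changes as dye moves along its normal route.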